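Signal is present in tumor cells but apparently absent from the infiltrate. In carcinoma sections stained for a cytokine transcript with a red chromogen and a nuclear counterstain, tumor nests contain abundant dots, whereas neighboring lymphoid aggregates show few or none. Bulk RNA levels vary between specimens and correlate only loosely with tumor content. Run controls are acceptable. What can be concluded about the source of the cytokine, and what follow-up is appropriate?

The tumor cells express the transcript, provided the probe is specific, but the infiltrate cannot yet be excluded as a source. Lymphocytes have dense nuclei and scant cytoplasm, so counterstain can conceal dots that are obvious in carcinoma cells. The loose correlation with tumor content is compatible with a second source, but also with variable expression between tumors.

First, examine the existing slides with a Texas Red filter, since Fast Red fluoresces, using the negative control to judge autofluorescence. Dots emerging over lymphoid nuclei indicate masking. Confirm on a serial section with minimal counterstain, and inspect PPIB or POLR2A within the aggregates themselves, because acceptable run controls do not establish sensitivity there. If those remain weak, titrate retrieval and protease for the lymphoid areas.

Next, consider sparse or focal production. Cytokine transcripts are often short-lived, and a few activated lymphocytes, macrophages or fibroblasts can contribute substantially. Multiplex fluorescent ISH with pan-cytokeratin, CD3 and CD68 will help assign the signal. Include invasive margins and specimens with high bulk RNA but low tumor content, then compare total dots per compartment with RNA from adjacent sections.

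If uncertainty remains, use qPCR on microdissected or sorted populations. An infiltrate that stays negative despite good internal controls supports tumor cells as the main transcript source, although a claim about secretion requires protein evidence.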